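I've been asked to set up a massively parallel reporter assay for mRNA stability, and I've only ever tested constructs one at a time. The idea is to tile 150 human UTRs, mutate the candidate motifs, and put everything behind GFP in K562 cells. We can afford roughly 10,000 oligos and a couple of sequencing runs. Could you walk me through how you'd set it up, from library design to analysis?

I'd use a lentiviral library with inserts in GFP's 3′ UTR, measuring steady-state RNA/DNA ratios first and decay second. Order 200-base oligos containing 160-base inserts and constant primer sites. Allocate roughly 5,000 to tiles every 40 to 50 bases, assuming UTRs average 1.5 kb, 4,500 to motif mutants, and 500 to controls, including known AU-rich elements and neutral sequences. Mutate each motif two different ways, and exclude cloning sites and polyadenylation signals, which truncate viral genomes.

Amplify for about 12 cycles, clone with at least 100 colonies per oligo, and check representation by sequencing. Read the inserts directly, since separate barcodes can swap during packaging. Pilot a few controls individually before committing.

Transduce three independent replicates at an MOI around 0.3, maintaining 500 to 1,000 transduced cells per oligo. After a week, collect genomic DNA and DNase-treated RNA, adding UMIs during reverse transcription. Aim for 5 to 10 million paired-end reads per sample.

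Filter poorly represented inserts, then compare each mutant with its parent tile using mpralm or MPRAnalyze. Ratios also reflect transcription and splicing, so spend the second run on a 0, 1, 2, 4 and 6 hour actinomycin D course at 5 µg/ml, normalized to spike-ins. Tet-off is gentler if you have the line. Validate a dozen hits individually in full-length UTRs.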